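A standard cis-Golgi marker that works in wild-type yeast can fail in a trafficking mutant, even one that grows normally. In budding yeast lacking Ecm9, which is needed for double prenylation of the SNARE Ykt6, expect trouble obtaining a strain with a bulky fluorescent tag on endogenous Anp1 or Mnn9. This rests only on failed strain construction, with less to go on for Mnn9, and does not establish lethality. Most Golgi glycosyltransferases, including untagged Anp1 and Mnn9, are also reduced in Golgi membranes purified from this mutant, though that evidence is limited to one purification approach. Relying on these markers by habit could leave you without a strain, or lead you to mistake less marker for fewer cisternae.

Why tagging fails is unknown. A genetic interaction is possible, but so is a technical problem with these fusions. Golgi enzymes stay in place through retrograde transport, so impaired recycling is a possible explanation for the depletion. Alternatively, total enzyme levels may fall, or the protein used to purify the Golgi may shift compartment.

Test the marker before building an experiment around it. Tag your candidate and a tolerant locus, such as SEC7, in wild type and mutant in parallel. If the control fails too, troubleshoot the transformation. If only the candidate fails, and only in the mutant, try another marker or tag first. Dissect tetrads before calling the combination lethal.

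A protein already tagged in your mutant is a workable starting point. In ecm9Δ, the Golgi protein Yol107w accepts C-terminal 3×EGFP and serves for Golgi purification, but is not established as a cis-Golgi imaging marker. Colocalization with Anp1 in wild type checks a marker's normal compartment, not whether the mutation affects it. So also compare total and punctate fluorescence between strains, since a dimmer or more dispersed marker makes puncta counts unreliable.

The tagging problem is known for C-terminal 3×mCherry in the BY4741 background. Anp1 accepts that tag in wild type. Sec7, Sec63 and Vph1 accept it in ecm9Δ and localize normally, but they mark the late Golgi, ER and vacuole, so none replaces a cis marker. Other mutants, other backgrounds and smaller tags remain open cases, so run these checks in any trafficking mutant.

Choose a marker that you have checked in both strains. Before claiming changed Golgi structure, require agreement from a second marker of that compartment that is not a glycosyltransferase, because these enzymes can fall together. Treat agreement as support rather than proof, since unrelated proteins may also depend on Golgi recycling.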